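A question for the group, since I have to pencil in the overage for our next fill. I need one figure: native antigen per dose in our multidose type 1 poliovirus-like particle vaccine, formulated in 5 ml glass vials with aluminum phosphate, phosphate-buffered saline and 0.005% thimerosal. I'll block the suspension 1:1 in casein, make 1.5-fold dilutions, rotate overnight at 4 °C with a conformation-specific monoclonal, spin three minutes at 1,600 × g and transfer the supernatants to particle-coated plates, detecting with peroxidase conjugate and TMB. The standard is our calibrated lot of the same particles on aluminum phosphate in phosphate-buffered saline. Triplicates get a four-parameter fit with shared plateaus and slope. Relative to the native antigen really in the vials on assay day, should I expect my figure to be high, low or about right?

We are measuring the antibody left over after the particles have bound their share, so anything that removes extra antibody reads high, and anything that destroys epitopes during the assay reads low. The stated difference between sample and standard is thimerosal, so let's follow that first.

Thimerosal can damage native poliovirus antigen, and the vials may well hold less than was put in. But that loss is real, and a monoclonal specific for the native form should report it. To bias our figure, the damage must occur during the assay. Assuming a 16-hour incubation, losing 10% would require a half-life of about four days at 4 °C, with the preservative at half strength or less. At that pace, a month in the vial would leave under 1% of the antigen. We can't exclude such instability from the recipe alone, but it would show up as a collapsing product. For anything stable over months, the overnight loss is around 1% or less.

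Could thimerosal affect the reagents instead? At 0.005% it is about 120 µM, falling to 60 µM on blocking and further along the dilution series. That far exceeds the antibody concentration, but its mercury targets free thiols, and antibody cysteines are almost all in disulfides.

The plate's coating is a reagent too, and it consists of the very particles that thimerosal can damage. The spin removes adjuvant but leaves soluble preservative in the supernatant, so it sits on that coating throughout antibody capture. Our overnight estimate doesn't protect us here, because it concerned cold particles on adjuvant, and these are a thin layer on plastic, probably at room temperature or warmer. Washing afterwards cannot restore a lost epitope.

If the coating binds less antibody, the wells give less colour, which we read as more antigen. The standard has the same adjuvant and buffer but no thimerosal, so nothing cancels that error. The preservative also dilutes in step with the vaccine, so it could change the curve's shape, and shared plateaus and slope would force that change into the potency figure.

This gives us the direction of any such error, but neither proof that it occurs nor its size. We should expect the figure to err high, with moderate confidence, which risks too little overage. Before pencilling it in, let's run antigen-free formulation with and without 0.005% thimerosal through the same dilutions. If thimerosal alone lowers the signal, we should read the vials against our calibrated lot freshly made up with 0.005% thimerosal.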